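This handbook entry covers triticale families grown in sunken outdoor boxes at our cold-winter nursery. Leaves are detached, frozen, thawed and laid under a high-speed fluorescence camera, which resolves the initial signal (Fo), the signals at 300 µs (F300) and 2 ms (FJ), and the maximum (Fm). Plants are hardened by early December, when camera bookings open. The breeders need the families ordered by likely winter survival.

A December ranking could discard hardy families, because freshly hardened leaves predict survival poorly. Changing the instrument does not remove that problem.

1. Book the camera for late winter, after weeks of frost but before growth resumes. This matters most, possibly because leaf membranes need natural freezing to reflect whole-plant tolerance.
2. Bag about ten undamaged leaves per family with ice, which starts freezing consistently.
3. For uniform stress, cool in darkness from 0 to −18 °C at 1.5 °C per hour, hold four hours, and rewarm equally slowly to 2 °C. Dark-adapt for 30 minutes at room temperature before imaging.
4. Compute VJ = (FJ−Fo)/(Fm−Fo) and Mo = 4(F300−Fo)/(Fm−Fo). Obtain trapping, T = Fo(1−Fo/Fm), transport, T(1−VJ), and reaction-center densities, R = T×VJ/Mo and R×Fm/Fo. Higher values indicate hardier families.
5. Correlate each with dissipation, Fo−T, across family means for that date. Resample later unless all four correlations are negative, since other patterns suggest incomplete acclimation.
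6. Test important families by regrowth, because the evidence for this check is limited.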